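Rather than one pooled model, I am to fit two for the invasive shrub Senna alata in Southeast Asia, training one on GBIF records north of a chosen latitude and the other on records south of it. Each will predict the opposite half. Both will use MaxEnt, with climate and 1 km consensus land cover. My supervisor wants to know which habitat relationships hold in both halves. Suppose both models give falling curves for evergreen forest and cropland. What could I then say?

The usual move would be to call any decline shared by both halves avoidance. The flaw is that both halves use scores that blend actual cover with agreement among source maps, so a low value can mean little cover or disagreement. Splitting the records does nothing to separate those meanings.

For invasive herbs and shrubs in this region, predicted suitability mostly falls as influential scores rise, whether the class is forest, herbaceous or cultivated. That comes from looking at curves and maps, with no statistical test, but it makes two matching declines an unsafe basis for a habitat claim.

For each half, I will read the marginal curves, beginning with classes above 5% permutation importance, and note whether unlike classes all drop. Most importantly, I will exclude open water, take the highest class score in each pixel, and view that map beside predicted suitability.

I expect many suitable sites to sit where even the highest score is low. If they concentrate there, my summary will say that both models predict high suitability in uncertain or mixed cover, and I will leave out avoidance of forest and cropland.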